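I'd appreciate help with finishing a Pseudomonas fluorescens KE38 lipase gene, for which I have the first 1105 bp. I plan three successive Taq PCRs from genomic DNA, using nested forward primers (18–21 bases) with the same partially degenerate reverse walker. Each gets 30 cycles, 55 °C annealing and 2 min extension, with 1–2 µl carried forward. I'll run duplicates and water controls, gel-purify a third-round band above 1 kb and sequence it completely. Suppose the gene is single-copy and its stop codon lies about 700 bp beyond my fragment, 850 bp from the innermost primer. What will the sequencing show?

Your forward primers fix one end of the product inside the known sequence, while the walker sets the other end wherever it finds a tolerable match downstream. It mainly needs a good match at its 3′ end, and once it has been incorporated, later cycles have a full binding site. Two minutes of Taq extension covers roughly 2 kb, which is enough for the distance you need.

The main question is whether the band could come from elsewhere in the genome, since a degenerate primer can prime at many sites and even at both ends of a fragment. However, each nested primer favours the true locus again, while products that depended on mispriming by the previous forward primer lose their amplification. Walker-only products can persist, but they rely on a degenerate primer at both ends and their complementary ends tend to compete with primer binding. A strong third-round band is therefore likely to be yours, and the overlap with your known fragment will establish its identity directly.

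The distances work in your favour. The innermost primer lies about 150 bp before the end of the known sequence, and the stop codon is 850 bp from that primer. Any correctly anchored product above 1 kb must pass the stop by at least 150 bp or so. Sequencing the purified band directly will also average out most Taq errors, and reads from both directions, with an internal primer if needed, will cover it.

You should see about 150 bp matching the end of your fragment, less the first few unreadable bases, followed by about 700 bp of new lipase sequence in the same reading frame, the stop codon and some downstream DNA. Assuming your fragment begins at the start codon, the assembly will give the complete gene of about 1.8 kb.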